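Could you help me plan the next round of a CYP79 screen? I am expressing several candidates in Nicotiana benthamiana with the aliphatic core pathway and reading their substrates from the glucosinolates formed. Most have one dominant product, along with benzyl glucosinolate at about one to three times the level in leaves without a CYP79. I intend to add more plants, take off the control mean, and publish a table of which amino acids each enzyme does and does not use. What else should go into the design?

Add a second control, an active CYP79 that does not use phenylalanine, and show your values unsubtracted beside both controls. Host benzyl background can disappear when an active CYP79 is expressed, so a peak no larger than your present control could be wholly the candidate's work. Subtraction could understate production by the entire background, however many plants you add.

1. Use CYP79D2 for the benzyl question, and CYP79A2 if 2-methylpropyl glucosinolate also needs judging. Keep the downstream genes and every strain's dose identical. Measure all products in both kinds of control and state the detection limits.

2. Compare the controls. If the unrelated enzyme lowers the background, host and enzyme contributions do not simply add. Subtract only where the background proves stable. For dominant products far above it, the choice hardly matters.

3. Where you need the enzyme's share, quote max(0, M − B) to M, with M the candidate mean and B the no-CYP79 mean. If M were 1.8 and B were 1.0 nmol/g, you would quote 0.8–1.8 nmol/g. Sampling error comes on top, and the range assumes that the candidate does not boost host production.

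4. Count a significant excess over B as evidence of substrate use, but enter a match with B as "unresolved". If that candidate makes other products abundantly and a similarly active control abolishes the background, weak real activity is plausible. Check for oxime formation in microsomes supplied with phenylalanine alone.

5. Repeat with the aromatic core pathway before ranking or excluding anything. Both sets handle both classes, and switching can shift yields severalfold or change a weak enzyme's main product. Give chain elongation genes their own treatment, since products may disappear with them.

Evidence for suppression is limited to highly active enzymes, and competition is only an untested explanation. Weak candidates may suppress less, so do not subtract the new control instead. Present the table as what each enzyme accepts in this host with these partner genes, leaving its native role open.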